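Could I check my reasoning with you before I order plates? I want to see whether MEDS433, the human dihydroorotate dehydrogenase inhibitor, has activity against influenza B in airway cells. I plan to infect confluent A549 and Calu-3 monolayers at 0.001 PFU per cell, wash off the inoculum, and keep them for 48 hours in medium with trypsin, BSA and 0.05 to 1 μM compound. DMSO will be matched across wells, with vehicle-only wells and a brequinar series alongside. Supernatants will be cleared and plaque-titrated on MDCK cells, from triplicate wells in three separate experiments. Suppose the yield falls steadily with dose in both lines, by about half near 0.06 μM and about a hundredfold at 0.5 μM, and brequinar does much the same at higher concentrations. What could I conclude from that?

Inhibiting dihydroorotate dehydrogenase cuts off new pyrimidine synthesis, which influenza needs for its rapid RNA production. Starting at 0.001 PFU per cell, the virus goes through several rounds, so a modest restriction in each compounds into a large fall in yield.

The cells need pyrimidines too, so could you simply be killing them? That would take substantial damage within two days at submicromolar doses. These inhibitors mainly stall proliferation over that period, and confluent monolayers divide slowly and need relatively little new nucleotide. Cell death is therefore an unlikely explanation, although you will need an uninfected viability plate in the same medium to quote a selectivity index.

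I would conclude that MEDS433 inhibits multicycle replication of this influenza B strain in both airway lines, with an EC50 near 0.06 μM and a two-log reduction at 0.5 μM, and that it is more potent than brequinar. Their similar behaviour fits pyrimidine depletion as the mechanism, which rescue with uridine or orotate would test directly. Go ahead and order the plates.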